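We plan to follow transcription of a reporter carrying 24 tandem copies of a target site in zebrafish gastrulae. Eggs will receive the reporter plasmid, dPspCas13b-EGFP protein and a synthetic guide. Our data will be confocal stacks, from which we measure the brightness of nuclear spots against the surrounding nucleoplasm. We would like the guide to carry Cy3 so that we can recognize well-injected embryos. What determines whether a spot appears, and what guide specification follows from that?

Start from the photons. A spot's excess green brightness is approximately N × f × b, where N is the number of clustered target sites, f is the fraction occupied by protein, and b is the brightness per protein. Unbound protein supplies background.

The guide controls f, and it must both survive and load into the protein. Terminal modifications can aid survival, which suggests protecting both ends as for Cas9. But loading requires recognition of the direct repeat. If that fails, f approaches zero however long the RNA lasts. Cy3 on the PspCas13b repeat's 3′ end can abolish labeling, probably by disturbing folding or recognition. On the spacer end, Cy3 alone can improve contrast over an unmodified guide. The procedure follows from this asymmetry.

1. Find the free spacer end. PspCas13b guides run 5′-spacer-repeat-3′, so it is 5′. For RfxCas13d it would be 3′.
2. Specify 5′-Cy3-spacer-repeat-3′-OH with a native repeat. Optionally, give the first three spacer nucleotides 2′-O-methyl phosphorothioate chemistry.
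3. Synthesize on an ordinary support, add Cy3 as the final phosphoramidite, deprotect mildly and purify by HPLC.
4. Preassemble about 5.6 µM protein with 8.4 µM guide. Inject about 1 nL at the one-cell stage, including plasmid at 50 ng/µL.
5. Titrate against signal-to-noise. Threefold less guide may suffice, while extra dPspCas13b raises background.
6. Run unmodified and non-targeting guides alongside, and confirm spots by single-molecule FISH.
7. Score nuclear puncta in green, excluding the larger nucleolar aggregates. Cy3 shines whether or not the guide loads, so it reports only delivery, and its cytoplasmic puncta can be nonspecific.

The evidence against repeat modification is narrow and does not show that every chemistry there is harmful. You can test others beside the unmodified guide, but imaging through gastrulation does not require protecting that end.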